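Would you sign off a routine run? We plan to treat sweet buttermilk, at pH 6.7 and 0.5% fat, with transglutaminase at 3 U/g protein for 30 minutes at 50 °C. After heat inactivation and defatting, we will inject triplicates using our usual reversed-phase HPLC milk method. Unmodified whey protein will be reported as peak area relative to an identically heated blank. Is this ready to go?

**Reply:** Your only evidence of identity is arrival time at the detector, and the treatment makes molecules that the method was never set up to distinguish. When an unrecognised component keeps step with the target, the target seems more abundant than it is. People measuring DNA damage encounter this when stray fluorescent compounds in their labelling reagent settle at the DNA's position on a gel, giving a tidy band that overstates the label incorporated.

Here the possible fellow travellers are cross-linked proteins. They would occur only in treated samples, so your blank would not correct for them, and you could report complete survival despite a real loss.

I would add one measurement first. In skim milk, this enzyme can leave whey peaks larger even though the monomers have decreased, probably through co-elution. Buttermilk may or may not do the same, so undiminished peaks need support from a different kind of separation. Include 1 and 2 U/g doses, and run everything on non-reducing 4–20% SDS-PAGE with milk protein standards. If whey monomer bands fade with dose while the peaks hold or rise, report survival from calibrated densitometry instead.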